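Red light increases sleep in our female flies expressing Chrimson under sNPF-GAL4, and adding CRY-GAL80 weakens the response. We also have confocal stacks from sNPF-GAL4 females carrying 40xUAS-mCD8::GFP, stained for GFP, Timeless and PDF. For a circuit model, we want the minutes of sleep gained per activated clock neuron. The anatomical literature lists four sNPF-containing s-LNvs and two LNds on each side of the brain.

Clock neurons that contain sNPF are rarely labeled by sNPF-GAL4, even with antibody-stained 40xUAS-mCD8::GFP. Effectors follow the driver, which may carry only part of the gene's regulation.

Let p and q be the probabilities that a peptide-containing s-LNv or LNd expresses detectably. The expected number per brain is N = 2(4p + 2q). Dividing the sleep gain by twelve assumes p = q = 1. Realistically, 4p and 2q are each about zero in females and under 0.5 in males. Your denominator is therefore probably near zero, and the effect may originate elsewhere.

These expectations are tentative and specific to one line. Measure N by finding clock cells in your Timeless and PDF channels and then scoring GFP, with mushroom bodies as the staining control. Repeat with tagged Chrimson.

If labeling is rare, leave the per-neuron estimate out of the model. Validate CRY-GAL80 against a reliable clock driver, and look for other neurons targeted by both sNPF-GAL4 and the repressor. Undetectable Chrimson could still act, so test the clock neurons' contribution with a driver that demonstrably labels them.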